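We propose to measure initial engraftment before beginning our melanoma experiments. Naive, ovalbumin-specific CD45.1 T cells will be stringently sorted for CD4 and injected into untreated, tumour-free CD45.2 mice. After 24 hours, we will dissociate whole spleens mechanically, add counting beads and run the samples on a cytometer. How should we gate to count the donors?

Unequal acquisition volumes are the obvious concern, but your beads correct for them. I also considered whether identifying cells by an expected trait could exclude real ones and shrink the count. That happens when the bacterial comparison program SKA2 dismisses rarely seen sequences as errors, losing true ones in shallow data.

For a CD4 gate to do this, some donors must lack CD4. Activated donors in melanoma-bearing lungs often do, so gating on it understates numbers and killing and overstates polyfunctionality. Your cells, however, enter resting and CD4-positive, and spend one day in mice with no ovalbumin to stimulate them. There is no such population to lose.

Use the conventional scheme. Gate live singlets, then CD4-positive cells, then CD45.1-positive cells. Convert events to cell numbers with the beads, scale for the fraction of spleen stained, and report donors per spleen.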